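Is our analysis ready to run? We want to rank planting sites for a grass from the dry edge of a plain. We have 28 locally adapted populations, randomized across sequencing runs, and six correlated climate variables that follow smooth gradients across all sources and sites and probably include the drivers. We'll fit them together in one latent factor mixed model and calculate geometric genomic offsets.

Batch effects come to mind first, but your randomization deals with those. You also have related predictors and a modest sample, which can leave a model unsure how to share out their effects. In patchy landscapes, that uncertainty probably inflates offsets erratically and demotes good sites, which is why fitting variables separately can help there.

Your climate changes smoothly across the whole plain, however, and under that condition the joint fit ranks well, as far as simulations can tell us. Run it as planned. Standardize the six variables, give candidate sites the same scaling, choose the number of factors from a genetic principal component analysis, and prefer the lowest offsets.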